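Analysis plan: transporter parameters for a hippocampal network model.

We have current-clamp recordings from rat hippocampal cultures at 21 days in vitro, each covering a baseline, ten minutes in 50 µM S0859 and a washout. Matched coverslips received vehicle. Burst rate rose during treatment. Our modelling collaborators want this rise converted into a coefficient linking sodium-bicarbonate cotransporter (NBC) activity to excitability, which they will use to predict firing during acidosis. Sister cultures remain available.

The coefficient is meaningful only if the rise comes from NBCs. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents. That alone could increase bursting, and a direct fit would assign lost synaptic inhibition to the transporter. Neither vehicle nor washout separates these actions. Fitting will therefore wait for the following steps.

1. We will measure receptor function in sister cultures of the same age, using the same dose and exposure. Focal 30 µM isoguvacine will be applied before, during and after S0859. Tetrodotoxin will be present so that changes in network firing cannot influence the test.
2. Responses will be recorded in whole-cell mode at several voltages, with defined chloride and strongly buffered pH. We will fit I = g(V − E_GABA), where g is conductance and E_GABA is the reversal potential. The blocked fraction, 1 − g_drug/g_baseline, will be compared with rundown in vehicle. Receptor inhibition lowers g, whereas altered anion gradients mainly move E_GABA.
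3. If g falls, we will titrate gabazine to a similar block and measure bursting. A similar rise will mean that receptor inhibition could explain our recordings.
4. We will knock down NBCe1, check transport by measuring pH recovery, and record bursting. Resting pH, chloride and GABA-A conductance will also be measured. If a knockout is available, any drug effect persisting in it will be treated as not requiring NBCe1, although other NBCs could contribute.

We will supply a coefficient only if a manipulation that preserves GABA-A conductance reproduces the rise, and we will base it on that manipulation. Until then, our collaborators will be told that S0859 increased bursting and that receptor and transporter inhibition have not been distinguished.

Evidence for the block is thin and confined to 50 µM in culture, which is why we will measure it ourselves. NBCs may still have a real role.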